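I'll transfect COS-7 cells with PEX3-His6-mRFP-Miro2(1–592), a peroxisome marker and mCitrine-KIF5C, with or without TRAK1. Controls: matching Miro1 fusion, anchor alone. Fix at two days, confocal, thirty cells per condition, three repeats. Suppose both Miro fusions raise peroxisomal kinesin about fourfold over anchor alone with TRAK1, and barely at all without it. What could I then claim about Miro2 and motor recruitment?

The signal begins as mCitrine-KIF5C made in the cytosol. It can remain there, largely autoinhibited, travel along microtubules, or join TRAK1 on an organelle. Meanwhile, the Miro2 fusion, lacking its own membrane anchor, is directed to peroxisomes by PEX3. Truncation, tagging or relocation could misfold it, but that would chiefly undermine a negative result. To explain this positive one, damaged protein would have to trap kinesin only when TRAK1 is supplied, and about as effectively as Miro1 recruits it. That is unlikely, particularly with the cytosolic domains retained.

Some TRAK1 and kinesin will go to endogenous Miro on mitochondria, and some motor may collect at the cell periphery. After fixation, either pool could overlap peroxisomes and be counted with them, especially if recruited motors carry peroxisomes outward. However, the anchor-only cells with TRAK1 contain the same competing pools, and the independent marker identifies the peroxisomes. Chance overlap could alter the exact ratio, but is unlikely to create a fourfold rise. Kinesin following individual peroxisomal puncta in the same images would confirm this.

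The final measurement leaves out cytosolic and mitochondrial motor, and cannot distinguish active from idle kinesin. The ratio therefore reports relative accumulation at the expression levels used. The small signal without added TRAK1 fits endogenous adaptors being scarce relative to the overexpressed proteins.

The result would support the claim that the cytosolic portion of Miro2, residues 1–592, is sufficient to recruit KIF5C to an ectopic membrane in a TRAK1-dependent manner in COS-7 cells, to a degree comparable with Miro1 in this assay. This is consistent with a Miro2–TRAK1–kinesin-1 complex. Direct binding, equal affinities, productive transport and a requirement for endogenous Miro2 on mitochondria would be separate claims needing their own experiments.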